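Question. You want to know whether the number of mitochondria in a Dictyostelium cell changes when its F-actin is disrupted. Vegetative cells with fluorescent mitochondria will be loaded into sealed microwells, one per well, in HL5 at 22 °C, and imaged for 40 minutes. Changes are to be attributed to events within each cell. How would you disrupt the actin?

Model answer. Attributing a change to the cell itself assumes that the treatment opens no route from outside, and an inhibitor can encourage structures that it is expected to remove. In Dictyostelium cultures, 10 µM latrunculin B increases nanotubes about 25-fold, possibly with microtubule support, and they can contain mitochondria. Excluding them there takes 50 µM cytochalasin D.

Exchange through a tube needs a second cell, though, and each of these cells is sealed in alone. No mitochondrion can arrive from a neighbour or leave for one. The standard drug is therefore suitable. Add 10 µM latrunculin B at loading, leave it present, and compare the change in counts with that in wells given matched DMSO.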